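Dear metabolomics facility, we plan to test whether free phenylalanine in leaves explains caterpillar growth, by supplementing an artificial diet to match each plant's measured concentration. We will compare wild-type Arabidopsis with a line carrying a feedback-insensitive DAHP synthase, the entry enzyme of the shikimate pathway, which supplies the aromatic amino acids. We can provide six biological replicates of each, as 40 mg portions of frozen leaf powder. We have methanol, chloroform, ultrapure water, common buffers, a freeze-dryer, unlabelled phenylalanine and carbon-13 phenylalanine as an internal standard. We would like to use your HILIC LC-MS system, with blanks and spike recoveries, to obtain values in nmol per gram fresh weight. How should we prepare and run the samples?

The diet will be matched to the measured concentration, so the question is whether anything besides free phenylalanine could produce a high reading in the engineered line. Ion suppression could differ between genotypes, but the co-eluting carbon-13 standard corrects for it. Proteolysis could release phenylalanine, but adding cold solvent to powder that has never thawed largely prevents that.

A precursor turning into phenylalanine is harder to dismiss. It is established plant biochemistry that phenylalanine is made mainly through arogenate, and that arogenate converts to it spontaneously in acid. Deregulating the pathway's entry could enlarge the arogenate pool, especially as the final enzyme remains subject to feedback. An acidic extraction or reconstitution solvent, both common in amino acid work, could therefore inflate the value preferentially in that line. Blanks would be clean and spike recoveries excellent, because the product is real phenylalanine. The diet would then be overdosed, and the usually alkaline caterpillar midgut gives no reason to expect the same conversion during feeding.

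Accumulation in this line is a risk of unknown size, but avoiding conversion costs little. The recommended preparation therefore keeps the samples cold and mildly alkaline throughout. Extract each weighed, frozen portion in cold methanol, chloroform and water containing volatile ammonium buffer near pH 9, with the internal standard added at the start. Buffering matters because leaf sap is itself acidic. Collect the aqueous phase, skip drying, dilute with the facility's acetonitrile, centrifuge and inject promptly from a chilled autosampler. Use an alkali-tolerant HILIC column near pH 9, with randomised order and the planned blanks and spikes. Calibrate the unlabelled-to-labelled ratio and divide by fresh weight.

To see whether the distinction matters, acidify an aliquot of each extract, warm it briefly, neutralise it and run it beside the untreated one. A rise concentrated in the engineered line would reveal an acid-labile precursor, whose separation from the phenylalanine peak can be seen in the same runs. Agreement would put the concern to rest. In either case, formulate the diets from the unacidified values.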